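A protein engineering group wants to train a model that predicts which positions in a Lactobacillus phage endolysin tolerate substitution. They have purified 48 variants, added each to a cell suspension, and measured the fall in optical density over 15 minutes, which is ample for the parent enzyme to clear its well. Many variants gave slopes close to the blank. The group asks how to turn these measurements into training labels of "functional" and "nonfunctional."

The labels depend on what a slope near zero means, so begin with how the signal forms.

Turbidity reports cells that still scatter light. A cell may absorb many cuts before bursting, so a weakened enzyme could work for over an hour with little visible effect and then clear the well quickly. This mechanism is unproven, but sigmoidal curves occur with several endolysins.

Let f be the fraction of the total turbidity drop still to come. A simple empirical description of a decline that starts slowly, accelerates and runs out is df/dt = −f(1 − f)/τ. Integrating and scaling between upper and lower plateaus A1 and A2 gives:

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]

Here t0 is the midpoint and τ sets the width. Differentiating at t0 gives the maximal rate, (A1 − A2)/(4τ). At that rate, half the drop takes 2τ, so the tangent meets the upper plateau at t0 − 2τ. This is the lag.

Well before that time, the slope is nearly zero whatever the maximal rate. The present data could therefore teach the model that merely delayed variants are nonfunctional.

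Obtain the labels as follows:

1. Above all, record for at least three hours, extending unfinished runs. That duration rests on little evidence, so look for the lower plateau.
2. Use equal enzyme concentrations, since dose shifts lag. Start near OD 0.6, read every minute or faster, and shake every five minutes. If activity depends on cysteine, add parallel wells with 10 mM dithiothreitol.
3. Correct for decay in enzyme-free wells, inspect the raw traces, and fit only completed curves. For immediate declines, measure the steepest slope and leave lag unresolved.
4. Count survivors against time-matched controls near one and three hours.
5. Train on lag and maximal rate as separate targets. Label flat traces "no lysis within the tested time and dose."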